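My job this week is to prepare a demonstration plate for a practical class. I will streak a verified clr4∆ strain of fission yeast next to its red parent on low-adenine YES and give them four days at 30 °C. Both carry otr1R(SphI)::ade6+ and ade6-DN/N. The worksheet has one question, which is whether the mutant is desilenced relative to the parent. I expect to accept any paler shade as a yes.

Does the endogenous allele affect my answer key? It does affect the color. With ade6-DN/N, losing Clr4 gives pink colonies, whereas with ade6-m210 they are faint pink to nearly white. That causes trouble when someone screens unknown mutants in the deletion background and keeps only whites, or treats the whitest as having lost the most heterochromatin.

The class will be doing neither. The mutant's genotype is already established, and its only comparison is with its own parent. A clr4∆ strain is paler than that parent with either allele, so a pink streak answers the question as well as a nearly white one would. I have no reason to change backgrounds or build a graded color scale.

The exact shade varies from lab to lab, so I will look over the plate before class and describe it as it appears. Having both streaks on the same agar already makes the comparison fair. The answer key will say that any shade visibly paler than the parent counts as desilenced.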